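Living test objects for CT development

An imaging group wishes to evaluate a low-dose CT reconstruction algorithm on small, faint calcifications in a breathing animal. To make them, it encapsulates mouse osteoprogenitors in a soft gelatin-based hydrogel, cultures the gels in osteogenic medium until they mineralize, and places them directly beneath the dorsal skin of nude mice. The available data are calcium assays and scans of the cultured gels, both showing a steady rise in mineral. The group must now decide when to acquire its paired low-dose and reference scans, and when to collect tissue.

The rise seen in culture should not be extrapolated into the animal. Under the skin, a mineralized hydrogel with no added osteoinductive factor can lose its mineral. As a working expectation, it is detectable for the first three weeks and largely gone from about week 5. Waiting for a stronger signal may leave the algorithm nothing to detect.

Planning therefore starts by establishing whether BMP-2 will be added at implantation. Any time course borrowed from the literature must match on this point, which may mean following its control arm. Here none is added, so paired scans belong at about weeks 1, 2 and 3, with tissue collected by week 3.

To help the gels show up early, supplement the osteogenic medium with supersaturated calcium and phosphate during the first three days of induction. Verify visibility by CT before implanting, bearing in mind that visibility does not predict persistence.

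Where the same objects must be imaged for months, or must contain trabecular bone or marrow, include BMP-2 at implantation. The mineral may then come partly from host cells, and the supersaturated medium can also deposit it chemically. Its origin needs checking if the conclusions depend on it.

The early window rests on limited evidence from human cells in gelatin methacryloyl, so other cells and gels call for a small pilot. Take a baseline scan and weekly scans through week 5 at the reference dose, holding the threshold fixed and calibrating against a hydroxyapatite phantom. For each implant, calculate:

Mineral content = mineralized volume × mean mineral density

Retention = current mineral content ÷ baseline mineral content

Set the endpoint before retention drops substantially, and examine explants histologically to confirm mineral. This schedule does not apply to dense ceramics, implants in bone defects or constructs that deliver growth factors.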